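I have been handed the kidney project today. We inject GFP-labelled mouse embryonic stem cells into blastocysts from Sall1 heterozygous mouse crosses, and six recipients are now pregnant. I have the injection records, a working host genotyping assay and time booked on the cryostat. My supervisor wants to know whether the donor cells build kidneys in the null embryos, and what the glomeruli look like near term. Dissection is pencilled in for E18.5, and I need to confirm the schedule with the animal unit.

I should keep E18.5, genotype the hosts, count kidneys and section them. The date would worry me if we were putting rat cells into mice. There, rescue takes roughly 30–40% donor cells in the tail, and such embryos reportedly do not live past E14.5. I would then collect at E13.5, compare kidney number with tail chimerism and let the kidneys differentiate in culture. But our donors and hosts are both mouse, so that deadline does not apply. Dissecting early would only cost me the near-term glomeruli I was asked to examine.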